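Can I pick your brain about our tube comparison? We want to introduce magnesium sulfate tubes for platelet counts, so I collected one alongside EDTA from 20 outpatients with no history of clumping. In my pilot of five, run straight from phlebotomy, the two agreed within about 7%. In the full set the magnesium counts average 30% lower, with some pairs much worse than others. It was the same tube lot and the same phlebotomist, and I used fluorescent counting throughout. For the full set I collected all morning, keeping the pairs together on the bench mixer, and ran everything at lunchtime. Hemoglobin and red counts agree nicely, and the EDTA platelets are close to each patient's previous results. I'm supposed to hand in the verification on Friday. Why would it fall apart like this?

Most likely platelets clumped in the magnesium tubes during their morning on the mixer. Magnesium counts hold well in a standing tube, but a few hours of even gentle rotation can lower them by as much as you saw. EDTA counts barely move, because it strongly suppresses aggregation by binding calcium. That would explain the good pilot, and the uneven losses fit with different waiting times and donors. Matching hemoglobin and red counts rule out dilution or settling, and fluorescent counting cannot recover platelets caught in clumps.

Today, plot each pair's percentage difference against its wait before analysis. I'd expect the earliest draws to be worst. Check the stored clump flags and scattergrams too, and examine the feathered edge of any films made that day. Small clumps are easy to miss, so a negative film doesn't clear the mixer.

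The loss may differ with your mixer and analyzer. To separate mixing from age alone, draw one EDTA and two magnesium tubes from three to five people. Count them all immediately in duplicate, then stand one magnesium tube upright and put the other on the mixer. Recount at 15 minutes and one, two and four hours, with films at the end. If only the mixed tube falls, agitation is responsible. If both fall, you need a shorter time limit. If fresh tubes are already well below EDTA, check fill and prompt inversion at collection, then try another lot and call the manufacturer.

Start repeating the 20 pairs alongside that experiment, since you already know immediate analysis works. Invert gently eight to ten times at collection, keep them upright and still at room temperature, and run each pair within about 30 minutes, inverting again just beforehand. Set your acceptance limit first, as a small negative bias can remain with magnesium. Include some low counts and a known EDTA clumper if you can.

For Friday, submit the repeat comparison, claiming only the holding time you have demonstrated, and put "do not leave on the mixer" in the procedure, for citrate counts too. Keep the first set in the report as a documented handling investigation, without deriving a correction factor from it. If you can't finish all 20, hand in an interim report with a completion date.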